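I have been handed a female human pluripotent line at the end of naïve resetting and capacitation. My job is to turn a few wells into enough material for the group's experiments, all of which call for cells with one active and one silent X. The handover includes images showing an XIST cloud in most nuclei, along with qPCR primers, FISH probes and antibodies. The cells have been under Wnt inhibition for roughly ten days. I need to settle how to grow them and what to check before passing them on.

My instinct is to change as little as possible and keep the inhibitor, which would mean XAF (XAV939, Activin A and FGF2). But continued Wnt inhibition does not hold the silent state. In XAF I could have no XIST left after seven weeks or so, whereas E8 should retain much of it. So I will use E8, and that is my most important decision. I cannot blame XAV939 itself, because the recipes differ in many ways.

Before moving anything, I will freeze vials, extract RNA and fix coverslips. Then the cells go onto Geltrex in E8 at 5% oxygen, with daily feeds. I will split with 0.5 mM EDTA or TrypLE and give 10 µM ROCK inhibitor for 24 hours. Those are ordinary handling choices whose effects on silencing are unknown.

How will I notice erosion? Every few passages I will compare XIST qPCR with my starting RNA. That is only a warning signal, since naïve cells express XIST too. I also need XIST and XACT RNA-FISH with H3K27me3 staining now, near week three and at harvest.

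I will call a nucleus inactivated when its XIST cloud overlaps an H3K27me3 domain, and eroded when both are missing and XACT is biallelic. I must not discard cells just for having two XACT spots, because a freshly silenced X can keep one. Bulk XACT can fall while erosion spreads, and a normal karyotype cannot reassure me either.

E8 only buys time and repairs nothing, so I will harvest early and thaw again if the eroded share keeps climbing. Its advantage is thinly documented, and I can test it here by following a sister well in XAF.

My handover should say that most imprints are gone, that inactivation may not be random, and that dosage work needs nascent RNA-FISH or single-cell allelic expression for the genes concerned.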